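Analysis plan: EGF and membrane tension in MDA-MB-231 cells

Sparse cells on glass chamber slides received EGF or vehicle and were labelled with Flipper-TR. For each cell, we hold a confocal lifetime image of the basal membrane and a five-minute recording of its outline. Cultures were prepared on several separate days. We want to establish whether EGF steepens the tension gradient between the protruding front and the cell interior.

Cells on glass show a band of raised lifetime in their outer 1–2 µm, regardless of protrusion. It probably arises where the optical section takes in free membrane, which reads about 0.25 ns above adhered membrane. Protrusion produces a separate, roughly linear fall of about 0.2 ns over at least 10 µm. An edge-to-interior difference would combine the two, so our primary outcome will be the slope beyond the band.

**Profiles.** Front and rear sectors will be assigned from outline movement, without regard to elongation. Lifetimes will be averaged in 0.5 µm bins of distance d from the nearest edge.

**Exclusion.** The provisional cutoff will be 2.5 µm. Before treatments are compared, we will adjust it to the distance at which the pooled rear profile reaches its plateau. The same width will be dropped from every front.

**Outcome.** Each front will be fitted with τ(d) = a − G·d between the cutoff and 11 µm. If pooled profiles plateau earlier, the window will be shortened for both groups. We will compare G between EGF and vehicle, accounting for culture day. Values near 0.01–0.02 ns/µm are plausible for persistent migration.

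**Secondary outcome.** Asymmetry will be the front mean minus the rear mean in matched regions 10 µm deep, where the shared band approximately cancels. Weakly polarized cells may show little difference.

**Validation.** The window rests on profile shapes and lacks formal benchmarking. We will therefore verify that rear slopes are close to zero and that G is stable when the cutoff moves 1 µm inward. Additional cells given 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide should retain only the band.

**Limitation.** Thin lamellipodia may blend the two membranes past the cutoff, so some bias could remain.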